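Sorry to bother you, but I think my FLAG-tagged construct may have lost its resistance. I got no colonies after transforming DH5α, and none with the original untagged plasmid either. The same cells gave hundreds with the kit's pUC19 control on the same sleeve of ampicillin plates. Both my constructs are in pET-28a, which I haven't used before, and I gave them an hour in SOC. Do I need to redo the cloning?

You shouldn't need to redo any cloning. pET-28a carries kanamycin resistance, so neither construct will give colonies on ampicillin. pUC19 is ampicillin resistant, which explains why it grew and also shows that your cells and transformation technique are working.

Repeat the transformation and plate on LB with 50 µg/mL kanamycin. If you need to pour plates, let the agar cool to about 55 °C and add 1 mL of 50 mg/mL stock per litre. Use roughly 1 to 10 ng of purified plasmid per 50 µL of cells, or 2 to 5 µL if the FLAG construct is still a ligation or assembly mix, and heat shock as before. Keep the hour in SOC at 37 °C, because the cells need time to make the resistance protein before kanamycin stops translation.

Spread 100 µL on one plate, then gently spin down the remainder and spread it on a second, so you get pickable colonies whatever the efficiency. Include untagged pET-28a as your positive control and cells without DNA as your negative control, since pUC19 won't grow this time. If you happen to have yesterday's SOC recoveries in the fridge, those are worth plating too.

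You should have colonies the next morning. If only the untagged plasmid gives them, check the FLAG DNA concentration and try more before revisiting the ligation or assembly. Otherwise, grow two or three colonies in LB with the same kanamycin concentration, miniprep them, and sequence across the insert and tag if you haven't already.

When you get to making protein, move the verified plasmid into BL21(DE3) or a similar strain, still on kanamycin. DH5α is right for cloning, but it lacks the T7 RNA polymerase that pET vectors need for expression.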